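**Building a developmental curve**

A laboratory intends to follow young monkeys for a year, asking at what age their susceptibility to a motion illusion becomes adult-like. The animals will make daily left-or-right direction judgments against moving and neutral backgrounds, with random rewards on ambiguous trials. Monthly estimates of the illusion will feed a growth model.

Obtain an independent perceptual measure before interpreting any decline as maturation. Monkeys' measured illusions can fall during long training, and random rewards shrink the measured bias in simulated learners whose perception never changes. Here, age and training increase together.

Plot each background's bias relative to neutral from first exposure, adjusted for stimulus settings. A precise, flat trace justifies keeping the rewards.

For a falling trace, first try a continually estimated reward boundary. Fit all backgrounds together with cumulative normals centered at P + D, allowing separate slopes and lapses. P is perceptual bias, zero for neutral, and D is shared decision bias. Start from moderately broad, informative priors and, once every combination has appeared, update each trial. Reward "right" above P's posterior mean and "left" below, omitting D. Compare this with random rewards on fresh, matched, counterbalanced backgrounds for about 30 sessions.

In simulation, this preserves constant biases but mistracks drifting ones when separate criteria adapt at animal-like speeds. Since development may bring just such drift, attribute a trend to age only where the independent measure supports it.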